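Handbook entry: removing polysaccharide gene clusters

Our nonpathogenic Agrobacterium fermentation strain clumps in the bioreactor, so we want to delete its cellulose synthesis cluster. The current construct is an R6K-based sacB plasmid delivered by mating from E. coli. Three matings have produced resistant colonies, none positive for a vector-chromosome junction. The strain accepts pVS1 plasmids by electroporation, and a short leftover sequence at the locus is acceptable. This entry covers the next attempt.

Change to a replicating donor, which should allow longer for recombination. Some strains yield no suicide-vector integrants, leaving counterselection nothing to act on.

1. Test the parent's drug sensitivities, because native resistance mimics integration.
2. Place FRT-flanked spectinomycin resistance and sfGFP between 1 kb arms, orienting both sites alike to permit excision.
3. Put sacB, eforRed and another resistance gene on the borderless pVS1 backbone, so persistence is visible.
4. Electroporate and establish the donor on spectinomycin, starting at 100 µg/mL for three days at 28°C.
5. Grow about eight clones separately overnight in antibiotic-free liquid to permit plasmid loss.
6. Plate on M9 with spectinomycin and 10% sucrose to favor replacement.
7. Restreak green colonies lacking red and await full color, since sucrose lets some carriers through.
8. Run PCR from outside both arms, because color cannot establish location.
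9. Excise with an unstable Flp plasmid, checking for lost green and a shorter amplicon. Grow unselected, replica-plate to verify curing, and sequence the genome.

Efficiency at this locus is unknown, so log your yield.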